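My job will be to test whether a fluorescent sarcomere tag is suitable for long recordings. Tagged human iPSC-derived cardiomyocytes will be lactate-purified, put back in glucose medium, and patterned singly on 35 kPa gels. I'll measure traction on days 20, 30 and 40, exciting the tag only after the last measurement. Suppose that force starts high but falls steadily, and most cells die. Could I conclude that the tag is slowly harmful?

Phototoxicity from the tag is the obvious objection, but I won't excite it until the force data are collected.

What bothers me is that I'd be taking a healthy start as proof that the culture conditions are sound for the whole run. A background condition can help in the first days and hurt over weeks, and its late effects then get charged to whatever is being tested.

For these cells, glucose is a candidate. Restoring it can make them larger and stronger at day 20, yet quicker to weaken and die than cells left in lactate, particularly on gels this stiff. Perhaps lactate encourages oxidative metabolism, though that isn't established. So my supposed result could arise with a harmless tag, and we might discard a useful line.

I'll need the untagged parent alongside, and I'll make continued lactate my default, since it can maintain cells to day 40 with no recovery in glucose. That means glucose-free RPMI 1640 with glutamine, B27 containing insulin and 4 mM sodium DL-lactate, changed every other day. Not every lab finds the same benefit, so I'll also run both lines in glucose throughout. Losses will be heavy even in lactate. I'll blame the tag only if tagged cells lose more force, or disappear faster, than parental cells in the same medium.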